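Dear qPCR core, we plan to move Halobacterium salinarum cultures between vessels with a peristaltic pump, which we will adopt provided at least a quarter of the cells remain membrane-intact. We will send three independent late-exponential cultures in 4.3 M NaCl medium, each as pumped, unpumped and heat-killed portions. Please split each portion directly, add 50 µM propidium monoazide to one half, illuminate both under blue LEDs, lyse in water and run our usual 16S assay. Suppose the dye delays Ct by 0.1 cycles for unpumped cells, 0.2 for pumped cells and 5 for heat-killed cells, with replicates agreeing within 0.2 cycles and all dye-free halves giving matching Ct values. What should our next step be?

The dye delays your pumped samples by 0.2 cycles and your unpumped samples by 0.1. Assuming roughly a doubling per cycle, that difference leaves about 93 percent as much protected DNA after pumping, indistinguishable from no loss at your precision. If only a quarter of the cells were intact, I would expect a delay near two cycles.

My first concern is the 4.3 M salt, which could weaken binding of a cationic dye and make broken cells look intact. However, your heat-killed cells were treated in the same medium and shifted five cycles, meaning about 97 percent of their signal was suppressed. Too little dye or light, or shading by these pigmented cultures, would have spoiled that control too. Much more dye might widen the window, but could begin entering healthy cells. At 50 µM, you have ample suppression with almost no effect on unpumped cells.

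Could the pump have burst cells whose DNA then vanished from the comparison, leaving only survivors to be counted? That would worry me if you had pelleted and washed before splitting. You split directly, and the matching dye-free Ct values argue against any substantial loss of template. They also make unequal lysis or inhibition unlikely.

Heat and shear do damage cells differently, but DNA spilled by a torn cell should be at least as accessible as DNA in a heated one. Multiple genome copies cancel out between portions of the same culture. Briefly injured cells might reseal and later grow poorly, although your criterion concerns membrane integrity, which those cells would meet. Even adding 0.4 cycles of error against the pump leaves about 70 percent intact.

On these results, I would adopt the pump, keeping the speed, tubing and number of passes the same as in the test. No further assay is needed for this decision. I am very confident that you clear the one-quarter requirement, though the exact percentage is less certain.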